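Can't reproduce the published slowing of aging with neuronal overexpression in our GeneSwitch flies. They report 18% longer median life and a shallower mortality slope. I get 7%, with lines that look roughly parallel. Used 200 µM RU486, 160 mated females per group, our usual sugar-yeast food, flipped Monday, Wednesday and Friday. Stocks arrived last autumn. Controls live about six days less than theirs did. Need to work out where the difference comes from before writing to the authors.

My first suspect is food and effective RU486 dose, since diet affects both control lifespan and drug intake. Your shorter-lived controls fit a difference in conditions. The results may also disagree less than they seem to, because 160 flies per group gives a poor slope estimate and first reports often overestimate effects. Bootstrap your 7% by vial, and see whether the intervals include their lifespan and slope effects. Those intervals omit variation between cohorts, and fitted slope and baseline mortality compensate for each other, so the slope effect may not recur even if the survival gain does. Judge your troubleshooting by median lifespan and hazard ratio.

The quickest bench check is qPCR on heads after a week on 0, 200 and 500 µM, repeated around day 30. Weak induction calls for fresh drug, added to food below about 60°C, or a higher dose. If there is none, genotype the stocks. Compare uninduced flies with driver-only flies too, since leaky expression shrinks the difference.

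If induction is good, run their recipe beside yours, matching temperature, density, mating, flipping and induction age, with about 300 flies per group. Use ethanol vehicle controls and driver-only flies with and without drug, because RU486 itself can alter lifespan in mated females. Deaths clustering on Mondays would suggest the weekend gap is hurting, so flip every two days.

Genetic background comes next, especially if you crossed to your own driver. Backcrossing takes six or more generations, so first ask the authors for fresh stocks, their exact recipe and raw death counts for each cohort, so you can see whether their slope effect repeated. That routine request needn't wait.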